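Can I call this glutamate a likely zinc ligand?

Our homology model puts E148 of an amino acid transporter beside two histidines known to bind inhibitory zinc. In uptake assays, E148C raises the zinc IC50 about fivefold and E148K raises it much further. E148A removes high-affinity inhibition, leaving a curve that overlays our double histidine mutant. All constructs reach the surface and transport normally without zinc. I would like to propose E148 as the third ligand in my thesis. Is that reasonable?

Yes. Trouble arises when alanine leaves inhibition intact and modest lysine or cysteine effects are used to save the prediction, since those substitutions can act from outside a site. That would call for testing other candidates.

Your alanine mutant, however, loses high-affinity inhibition while retaining expression and transport, so the ordinary reading applies. Propose E148 as a likely ligand, and show E148A beside wild type and the histidine control. Mutagenesis has a mixed record of identifying direct contacts, so check the distance when a zinc-bound structure becomes available.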